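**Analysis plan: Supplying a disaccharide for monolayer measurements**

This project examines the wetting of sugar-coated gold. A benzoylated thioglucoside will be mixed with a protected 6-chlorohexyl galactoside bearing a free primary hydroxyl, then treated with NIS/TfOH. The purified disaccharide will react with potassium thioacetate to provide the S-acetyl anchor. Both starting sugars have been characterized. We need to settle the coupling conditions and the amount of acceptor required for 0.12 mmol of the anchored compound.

**Compatibility review.** An acceptor that already contains a thioester can couple very poorly when a thiophilic promoter is added to both partners, probably because its sulfur is attacked. Such cases call for activating the donor by itself first. In our route, the linker is still an alkyl chloride during glycosylation, and the thioester is introduced after the promoter has been removed. We will therefore premix as planned.

**Execution.** The acceptor and a modest excess of donor will be dried over sieves in dichloromethane, cooled, and treated with NIS and catalytic TfOH. After neutralization, a thiosulfate wash and chromatography will clear residual promoter ahead of the displacement.

**Quantities.** The acceptor requirement is the target amount divided by both fractional yields. Assuming 70% for coupling and 85% for displacement, we need 0.12 ÷ (0.70 × 0.85), or about 0.20 mmol. We will update these assumptions after a small run.

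**Acceptance.** Each product must show the expected mass and anomeric signals, and the final compound must also show the S-acetyl methyl peak near 2.3 ppm.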